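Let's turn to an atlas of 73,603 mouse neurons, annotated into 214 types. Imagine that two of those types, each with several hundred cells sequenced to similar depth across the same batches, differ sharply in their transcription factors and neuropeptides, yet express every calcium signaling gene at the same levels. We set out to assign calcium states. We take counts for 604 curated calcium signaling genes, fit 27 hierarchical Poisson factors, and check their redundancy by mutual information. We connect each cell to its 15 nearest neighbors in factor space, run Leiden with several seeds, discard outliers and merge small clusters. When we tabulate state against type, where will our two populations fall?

We begin with what the model can see. It receives counts for only the 604 calcium signaling genes, and our two populations express these identically. With similar depth and shared batches, their counts differ only by sampling noise, so their scores on the 27 factors will have the same distribution.

We might wonder whether the states will simply reproduce cell types, as clustering on almost any few hundred neuronal genes tends to do. But that happens only when the chosen genes differ between the types, and for this pair none does. The transcription factors and neuropeptides that distinguish them never enter the calculation, so they cannot pull them apart.

Each cell's 15 nearest neighbors will therefore be drawn from both types indiscriminately, leaving Leiden no boundary between them, whichever seed we use. Removing outliers and merging small clusters will affect both alike. In our table, the two populations will fall together in the same calcium state or, if they span several states, in the same ones in similar proportions.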